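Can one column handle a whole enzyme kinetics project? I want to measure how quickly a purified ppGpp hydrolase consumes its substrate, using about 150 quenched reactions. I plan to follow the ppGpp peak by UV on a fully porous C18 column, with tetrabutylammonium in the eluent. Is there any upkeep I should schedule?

Compare a freshly thawed ppGpp standard with its original trace every ten injections. With E. coli extracts, ppGpp splits after 30–50 runs on a core-shell C18 type said to last about 250. Routine washing with 50 mM EDTA at pH 8.0 restores it, saving the column. Your packing and samples may behave differently.

In those extracts, ppGpp and pppGpp need a separate anion-exchange run because washing leaves UV quantification unreliable, so validate your own calibration.

If your standard deforms, check pH tolerance and try the wash, between mostly-water rinses, before buying anything.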